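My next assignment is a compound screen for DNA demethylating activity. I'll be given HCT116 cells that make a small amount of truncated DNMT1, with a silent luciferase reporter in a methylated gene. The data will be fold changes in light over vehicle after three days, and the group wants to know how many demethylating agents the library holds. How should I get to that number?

Counting bright wells could inflate it. In this background, blocking EZH2, EED or class I HDACs is enough to turn on a methylated SFRP1 reporter with no methylation loss.

I'll start by measuring expression in my cells and parental cells after 72 hours of vehicle, 1 µM tazemetostat, 300 nM mocetinostat or 200 nM decitabine. If either histone drug works alone, I'll anticipate hits that don't demethylate. Regardless, I'll bisulfite-sequence the promoter for each lead, and my number will be how many bring methylation below the vehicle level.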